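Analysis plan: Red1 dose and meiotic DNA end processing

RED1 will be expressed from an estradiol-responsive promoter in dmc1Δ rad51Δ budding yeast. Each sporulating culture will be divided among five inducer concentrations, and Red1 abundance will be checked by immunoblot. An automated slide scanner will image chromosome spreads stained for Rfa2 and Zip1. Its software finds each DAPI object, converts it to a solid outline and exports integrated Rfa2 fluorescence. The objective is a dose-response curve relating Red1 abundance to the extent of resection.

The solid outline takes in DAPI-poor gaps, which is where large RPA clumps lie. These clumps become more frequent with less Red1 and also form in rad50S cells, whose breaks are not resected. The default export could therefore produce a smooth dose response from aggregation alone, and background subtraction would not remove it. We will proceed as follows.

1. An inducible rad50S strain will be processed at every dose. Break-free controls alone could miss aggregates that depend on breaks.
2. We will analyze Zip1-positive nuclei collected before prophase exit, checking spindle separation because low-Red1 cells may fail to arrest.
3. The software will save both the solid outline and a chromatin mask made without hole filling or dilation.
4. Clumps will be defined by large area and low DAPI, with cutoffs chosen on rad50S images and applied blind. A brightness cutoff could discard real long tracks.
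5. We will report the proportion of nuclei with clumps among at least 100 per strain and dose. These nuclei will remain in the analysis, since excluding them would select different cells at each dose.
6. Chromosomal signal will equal summed intensity on chromatin outside clumps, minus retained area times background per pixel. The clumps' share of the signal is not established, so we will calculate it as clump intensity over whole-spread intensity, both background-subtracted.
7. Masking has not been validated as a resection assay. We will interpret it only if corrected rad50S values approach baseline and the trend withstands reasonable cutoff changes.

The primary curve will come from hotspot Southern blots. Long tracts destroy restriction sites, so we will plot the fraction of lane signal in bands above the parental fragment, less its time-zero value. Break levels will be measured separately at each dose. Lower Red1 can truly lengthen resection, so a matching direction on the blots will not validate the scanner's values.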